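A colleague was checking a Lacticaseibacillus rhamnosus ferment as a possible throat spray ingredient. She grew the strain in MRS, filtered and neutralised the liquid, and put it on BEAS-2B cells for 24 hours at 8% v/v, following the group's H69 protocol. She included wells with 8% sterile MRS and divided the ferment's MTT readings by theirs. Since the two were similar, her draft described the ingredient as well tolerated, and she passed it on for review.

The conclusion does not follow, because both sets of cells may be severely injured. Expect MRS itself to remove about half the BEAS-2B signal at around 3%, a tenth of what H69 needs. At 8%, broth dominates the response, and even a perfectly matched control cannot recover the ferment's effect.

She should first express both treatments as 100 × (treated − blank)/(untreated − blank), using cells in ordinary medium as the untreated reference. She should then repeat the experiment under the same culture conditions, halving both ferment and pH-matched broth stepwise from 4% to 0.0625%. The highest broth dose that preserves about 90% viability sets her upper limit, and it may be well under 1%.

Only below that limit should she divide ferment viability by broth viability. Both curves belong in the report, with overlap described as no added toxicity detected at those doses. Any comparison with H69 needs a dose that spares both lines. These rough tolerances have not been widely confirmed, so her own broth curve takes precedence.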